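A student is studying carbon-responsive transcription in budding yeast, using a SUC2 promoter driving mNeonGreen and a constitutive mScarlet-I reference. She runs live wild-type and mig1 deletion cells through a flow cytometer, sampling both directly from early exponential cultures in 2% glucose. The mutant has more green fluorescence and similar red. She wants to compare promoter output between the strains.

Question 1: When can this color pair mislead?

After glucose is removed or exhausted, some cells acidify, dimming mNeonGreen while mScarlet-I stays bright. That calls for a red reporter divided by forward scatter.

Question 2: Does that apply here?

It does not. Both strains are growing in plentiful glucose, which keeps cytosolic pH near neutral.

Question 3: How should she proceed?

She should gate single cells, subtract background, divide green by red per cell, and compare medians across replicate cultures. A higher ratio in the mutant indicates greater reporter expression.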